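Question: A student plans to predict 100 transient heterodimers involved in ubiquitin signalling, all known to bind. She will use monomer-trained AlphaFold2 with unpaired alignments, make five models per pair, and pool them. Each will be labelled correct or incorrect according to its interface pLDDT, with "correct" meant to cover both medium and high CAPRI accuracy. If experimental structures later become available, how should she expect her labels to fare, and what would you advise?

Model answer: The label "correct" covers two grades of success, and it is assigned from the predictor's own certainty. A score of that sort can track excellence closely while overlapping for modest successes and outright failures. Mistakes then gather in the middle of its range.

She should therefore expect most high-accuracy models to be labelled properly, with more confusion between medium-accuracy and incorrect ones. A demanding threshold would discard some real binding modes. Switching to pTM would change little, and whole-model pLDDT would be far worse, since misdocked chains are usually well folded.

Interface energy can give a cleaner division, with interface pLDDT approaching it only when high accuracy alone counts as success. The probable reason is that wrong models often have very little contact between chains. She should apply Rosetta FastRelax with backbone and side chains constrained to their starting positions and no constraint ramping, then calculate cross-interface energy with InterfaceAnalyzer and REF15. Roughly −16 Rosetta units or lower indicates a probably correct model, and interface pLDDT above 84 strengthens the case. Because laboratories disagree about the benefit, she should first test both scores on related solved complexes, choosing thresholds that maximise sensitivity plus specificity.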